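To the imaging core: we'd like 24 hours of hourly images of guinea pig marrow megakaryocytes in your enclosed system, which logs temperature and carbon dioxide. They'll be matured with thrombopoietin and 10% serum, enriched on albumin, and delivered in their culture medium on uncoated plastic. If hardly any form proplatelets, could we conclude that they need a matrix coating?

Users generally worry about conditions drifting on the stage, but the logs will let you exclude that.

We would hesitate because the medium that raises your cells also accompanies them into the assay. Prompting cells to cycle can suppress a behaviour that belongs to just one part of the cycle. For mouse proplatelets that part is G1, and serum appears to keep cells from resting there. A poor showing could thus send you screening coatings when the restraint lies in the liquid.

Mouse cells matured in serum can form proplatelets more readily if it is removed right after enrichment, with no need for the hirudin usually given to marrow cultures. Other groups' results conflict, and guinea pig cells may differ, so please check before drawing your conclusion.

For each of three preparations, wash gently without serum after the gradient and plate immediately in warm, serum-free DMEM, beside wells in complete medium. Use the same plastic and thrombopoietin throughout. We'll report viability and absolute counts along with the percentages.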